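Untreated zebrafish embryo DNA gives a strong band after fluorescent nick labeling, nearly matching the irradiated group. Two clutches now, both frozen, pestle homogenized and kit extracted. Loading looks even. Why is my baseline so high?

Most likely you are breaking the DNA during preparation. Thawing lets nucleases act before lysis, while grinding and silica spin columns add breaks, and together they can swamp the radiation signal.

Try 20 to 30 fresh, dechorionated embryos without grinding. Digest in 10 mM Tris pH 8, 100 mM NaCl, 25 mM EDTA, 0.5% SDS and 200 µg/ml proteinase K for two to three hours at 50°C. Treat with RNase, extract gently with phenol and chloroform, and precipitate, using wide-bore tips throughout.

The quickest test is to split one untreated clutch into fresh and frozen halves and extract each both ways. Label these alongside intact and deliberately nicked plasmid, plus a no-polymerase control. If the fresh, gentle prep is dim, handling was responsible. If intact plasmid is bright, suspect nuclease and check that you aren't using a nick translation mix containing DNase I. Signal without polymerase points to dye carryover or stain bleed-through, so pass all reactions through P30 gel-filtration columns before loading and scan before staining. Carryover can look like a real band far from the free nucleotide, because some dye-dUTP stocks contain fluorescent impurities that run with genomic DNA on agarose. If the controls behave but all preps stay bright, shorten the labeling in case it is saturating, then fall back on agarose plugs or alkaline comets.

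Also, chill and lyse embryos immediately after irradiation. Many single-strand breaks are repaired within minutes, which could bring your irradiated group close to baseline.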